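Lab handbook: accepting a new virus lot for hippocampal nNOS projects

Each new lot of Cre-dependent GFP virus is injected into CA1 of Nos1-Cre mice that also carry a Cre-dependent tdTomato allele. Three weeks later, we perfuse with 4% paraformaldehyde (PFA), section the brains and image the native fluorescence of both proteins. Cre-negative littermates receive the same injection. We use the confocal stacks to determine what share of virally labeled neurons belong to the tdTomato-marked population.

The customary check is to count overlap after 4% PFA, and its weakness is that this fixation can hide nNOS from antibodies. Counts based on nNOS immunostaining therefore call for brief 1% PFA. Here both signals come from native fluorescence, so no nNOS epitope needs to be accessible and the customary check is appropriate.

1. Keep the 4% perfusion, because it preserves both reporters adequately and gives firm sections.
2. Use the same acquisition settings across animals and check for bleed-through, since signal crossing between channels creates false overlap.
3. Mark green somata before viewing the red channel, so that tdTomato cannot influence which cells you select.
4. Score each soma in single confocal planes, because projections can merge cells at different depths.
5. Record 100 × double-positive somata / all green somata for each mouse, since the animal is the unit of replication. Describe this as agreement with the Cre reporter.
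6. Inspect the Cre-negative littermates before accepting the lot, because green neurons there reveal expression that does not require Cre.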